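A sample does not stop reacting because its preparation is finished. While reactive partners share a vessel, the original material gives way to later products.

A chemist may leave a salt in ethanol and water for weeks to grow crystals. In that time, a normally stable trifluoromethyl group can turn into a carboxylic acid. Interpreting the X-ray data with the original formula then disguises a different compound.

A physiologist may soak permeabilised heart muscle overnight with ATP and unphosphorylated troponin, a protein controlling contraction. Despite refrigeration, more phosphate can be present afterwards than predicted, probably added by the tissue's own kinases. In each case, time allowed for one process also permits another.

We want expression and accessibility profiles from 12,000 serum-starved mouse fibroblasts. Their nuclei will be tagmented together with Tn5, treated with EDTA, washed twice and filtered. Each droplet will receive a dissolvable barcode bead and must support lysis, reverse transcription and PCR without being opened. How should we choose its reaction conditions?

Reverse transcription is our waiting period. Carried-over Tn5 corresponds to the retained kinases, and magnesium enables it as ATP enables them. It probably cuts DNA freed by lysis, while surviving adapters prime unwanted amplification. Tuning for RNA alone would therefore dilute genuine accessibility signal with background.

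The chemist can try faster growth in dry solvent, but we need both the time and the magnesium. Using 4 mM MgCl₂ instead of 2 mM raises RNA recovery while reducing the ATAC fraction of reads in peaks, a loss that two additives largely prevent. Make the master mix to give 4 mM MgCl₂, 1 µM unamplifiable decoy duplex and 0.5 µM adapter-complementary oligonucleotide, blocked at its 3′ end against extension. Begin with 90 minutes at 42°C. Against additive-free controls sequenced equally deeply, aim for the peak fraction of 2 mM and the RNA counts of 4 mM.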